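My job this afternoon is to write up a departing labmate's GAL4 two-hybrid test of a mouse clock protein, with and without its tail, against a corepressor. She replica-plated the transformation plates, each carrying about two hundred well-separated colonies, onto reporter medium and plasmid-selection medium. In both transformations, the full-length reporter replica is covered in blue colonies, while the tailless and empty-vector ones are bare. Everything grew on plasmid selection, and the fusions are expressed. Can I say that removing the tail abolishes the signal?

Whole plates were replicated, so about two hundred colonies per pair each had their own chance to respond, and the test was done twice. I distrust a blank result when it rests on a handful of picks, since real partners sometimes light up just 5–20% of co-transformants. Here even 5% would have given around ten blue colonies per plate. The plain reading stands, and I need no extra patching. I will write that the interaction was detected with the full-length protein and not detected without the tail, giving the colony totals.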